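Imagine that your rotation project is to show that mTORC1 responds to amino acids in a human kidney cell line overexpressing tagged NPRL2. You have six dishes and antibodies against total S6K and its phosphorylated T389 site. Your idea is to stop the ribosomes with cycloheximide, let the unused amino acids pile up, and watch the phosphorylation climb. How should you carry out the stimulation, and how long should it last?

Notice that your stimulus shuts off the supply of new protein. Degradation carries on, so everything short-lived starts to drain away, including any short-lived brake on mTORC1. NPRL2 is part of one brake, GATOR1. As a heavily overexpressed GFP fusion in HEK293 cells, it can drop visibly after roughly thirty minutes of cycloheximide, and your construct might do likewise.

Does that drop switch the kinase on? We don't know. The evidence linking them is thin, and perhaps only spare NPRL2 with no partners gets destroyed. But your darker band would look the same whether amino acids had accumulated or a brake had vanished, and picking a different drug exposure won't tell you which occurred.

So begin with the nutrients themselves. Wash all six dishes into medium lacking amino acids and wait 50 minutes. Give three of them amino acids for 10 minutes, and leave three starved. Lyse them, blot, and divide phospho-T389 by total S6K. You are now measuring recovery from starvation, which differs from a rise above fed levels. You may need to tune the times, but start there, with no cycloheximide in any dish.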